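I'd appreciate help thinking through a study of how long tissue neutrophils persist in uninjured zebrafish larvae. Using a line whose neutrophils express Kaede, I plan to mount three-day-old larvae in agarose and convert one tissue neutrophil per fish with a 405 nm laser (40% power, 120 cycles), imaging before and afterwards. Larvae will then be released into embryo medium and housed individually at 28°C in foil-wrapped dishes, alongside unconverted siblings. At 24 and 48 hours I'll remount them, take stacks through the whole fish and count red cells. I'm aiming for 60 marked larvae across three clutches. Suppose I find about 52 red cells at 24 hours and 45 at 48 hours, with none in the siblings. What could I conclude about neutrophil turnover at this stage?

With one cell marked per fish and no red cells in the siblings, your counts follow individual neutrophils, of which 87% remain at 24 hours and 75% at 48 hours.

Reading the missing cells as lost assumes that survivors stay visibly red, so could the label fade in two days? Kaede conversion is an irreversible covalent change, and the red protein normally persists for days. Mature neutrophils do not dilute it by dividing, and foil wrapping with so few imaging sessions leaves little opportunity for bleaching. Newly made Kaede will add green without removing the red. A well-converted cell would have to lose most of its signal to be missed, so fading is unlikely to affect your counts over this interval.

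For exponential loss, the half-life is 48 × ln 2 / ln(60/45), or about 116 hours. That rate predicts 52 cells at 24 hours, matching your count. With only 15 losses, the 95% interval is broad, roughly three to eight days, and the estimate assumes that the same rate continues beyond your observation window.

You could conclude that tissue neutrophils in uninjured larvae turn over slowly between three and five days of age. About 13% are lost each day and three quarters persist for at least two days, corresponding to a half-life of roughly five days.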